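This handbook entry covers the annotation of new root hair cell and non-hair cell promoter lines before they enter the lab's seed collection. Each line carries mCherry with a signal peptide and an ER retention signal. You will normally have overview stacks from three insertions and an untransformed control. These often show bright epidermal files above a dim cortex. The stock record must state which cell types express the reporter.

1. Reimage the dim cells before recording them as positive. These constructs can release untargeted mCherry, which crosses plasmodesmata. Matching insertions and a dark control do not rule that out.
2. Cut thin optical sections through their nuclei at high magnification. Expose for the dim cells, because settings suited to bright files hide the detail.
3. Score the nucleus in every layer, as this is the deciding observation. A dark nucleus within a ring and network means ER protein. A filled nucleus and cytoplasm mean free protein. Haze unrelated to cell outlines suggests stray light.
4. Compare brightness with distance from the bright files. Declining free signal suggests movement, but a decline alone could be graded transcription.
5. Enter only ER-positive cells as expressing, allowing for carryover through division. Label cells with only free signal "probable recipients, weak expression not excluded."
6. Verify important boundaries with ER-targeted CFP or a bulky tandem reporter at matched sensitivity. Do not rely on removing an internal start codon, because that fix is plausible but unproven.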